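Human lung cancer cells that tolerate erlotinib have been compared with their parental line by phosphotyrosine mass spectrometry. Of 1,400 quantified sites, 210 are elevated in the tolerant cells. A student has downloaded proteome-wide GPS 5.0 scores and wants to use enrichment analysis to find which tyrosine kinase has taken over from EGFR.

Question 1. Most people would choose the strictest cutoff first. Why hesitate?

Answer. Tightening these models from a 15% to a 4% false-positive rate increases substrate overlap, blurring even distantly related kinases.

Question 2. What might explain that?

Answer. Their best scores may fall on the same well-studied sites. This is unproven, so check whether strict assignments per site increase with database listings.

Question 3. What should the student do?

Answer. Compare 15%, 9% and 4%, counting kinases with any pairwise intersection-to-union ratio of about 0.5 or more. Minimise that count while keeping adequate coverage, and reassess for other predictors or kinase classes.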